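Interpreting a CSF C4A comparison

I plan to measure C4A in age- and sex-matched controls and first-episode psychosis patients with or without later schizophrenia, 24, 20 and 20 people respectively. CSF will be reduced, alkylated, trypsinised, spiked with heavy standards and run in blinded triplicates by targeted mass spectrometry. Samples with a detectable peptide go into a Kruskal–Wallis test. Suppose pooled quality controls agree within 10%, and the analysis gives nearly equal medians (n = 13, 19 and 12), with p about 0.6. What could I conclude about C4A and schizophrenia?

The instrument responds to a tryptic peptide relative to its heavy standard, and gives a value only when that peptide rises above background. The test therefore compares only people with enough C4A to be detected. Taking the groups in the order given, that means 13 of 24 controls (54%), 19 of 20 patients who developed schizophrenia (95%) and 12 of 20 who did not (60%).

Removing the bottom of each distribution pulls the remaining medians together. This would matter little if losses were small, but here nearly half of two groups has gone, against one person in the third. If nondetects are low values, the full control median lies around the lowest two detected values, and the median for patients without schizophrenia around the second or third lowest. The schizophrenia median barely moves. Were C4A unrelated to diagnosis, detection rates should be similar, yet a rough chi-squared test on these counts gives p near 0.01. Agreement among pooled controls shows precision at the pool's concentration and says nothing about this selection.

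Nondetection could also be technical, through ion suppression or a poor batch. That would have to spare the schizophrenia group selectively, which is unlikely if run order was mixed, and normal heavy-standard signals in the missing samples would largely exclude it. The peptide must also distinguish C4A from the nearly identical C4B.

The result cannot be read as showing no association. It more likely points to higher CSF C4A in patients who later develop schizophrenia, hidden by the exclusion. After checking the standards, all 64 people should be reanalysed, with nondetects tied at the lowest rank or handled by a left-censored model, and detection rates reported by group. A more sensitive assay would establish the size of the difference, which would remain an association rather than evidence of cause.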